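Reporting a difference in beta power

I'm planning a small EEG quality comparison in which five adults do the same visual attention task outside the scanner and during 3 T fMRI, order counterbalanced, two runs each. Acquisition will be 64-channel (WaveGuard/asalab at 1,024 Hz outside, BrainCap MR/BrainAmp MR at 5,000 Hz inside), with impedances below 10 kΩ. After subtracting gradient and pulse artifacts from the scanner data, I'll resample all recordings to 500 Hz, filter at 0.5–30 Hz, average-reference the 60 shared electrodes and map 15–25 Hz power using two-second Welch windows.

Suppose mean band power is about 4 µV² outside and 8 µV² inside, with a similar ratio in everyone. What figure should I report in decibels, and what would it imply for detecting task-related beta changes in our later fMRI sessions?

Report about +3 dB inside relative to outside. Task-related beta changes should still be detectable if they are reasonably strong, but they will probably look smaller in relative terms and need more trials.

These values are powers, so the conversion is 10 × log10(8/4) = 3.01 dB, equivalent to about 1.4 times the amplitude. Calculate it for each participant and report the mean and range.

The likeliest source of the extra 4 µV² is residual artifact, since slice-frequency gradient residuals, pulse harmonics and vibration can all fall within 15–25 Hz. The cap, amplifier and presumably posture also change, so describe it as a difference between the two recording setups. Calibrated amplifiers alone are unlikely to differ by 40% in amplitude in this band.

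If the excess is additive and unrelated to the task, absolute changes are preserved while percentage changes are halved. A fall from 4 to 3 µV² outside is 25%, or −1.25 dB. The same fall inside, from 8 to 7 µV², is 12.5%, or −0.58 dB. If the excess behaves like random broadband noise, the scatter of the power estimates will roughly double, requiring roughly four times as many trials for equal sensitivity.

Look at the spectra before fixing the session length. If the excess sits in narrow lines at the slice frequency or its harmonics, excluding those bins or changing the slice timing could recover much of that sensitivity.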